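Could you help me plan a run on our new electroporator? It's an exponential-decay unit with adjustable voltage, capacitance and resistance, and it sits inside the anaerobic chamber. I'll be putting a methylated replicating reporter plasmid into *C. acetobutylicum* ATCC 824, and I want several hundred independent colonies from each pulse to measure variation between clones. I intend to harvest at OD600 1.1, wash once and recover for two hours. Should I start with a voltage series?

Start with the cells and their recovery. A voltage series would leave you tuning a low-yield preparation, whereas earlier harvest, a second wash, DMSO and longer recovery together give around 3,000-fold more transformants. Take the whole package, since nobody has established which part matters most.

**Beforehand.** Propagate the reporter in *E. coli* with pAN2 to methylate it. Set up overnight serial dilutions of ATCC 824 in anaerobic 2×YTG at 37°C. Chill anaerobic buffer containing 270 mM sucrose, 5 mM Na₂HPO₄ and 5 mM NaH₂PO₄, pH 7.4, on ice.

**Growth.** Inoculate 310 mL of medium with 10 mL of an overnight that is still growing well. Stop at OD600 0.2–0.25, however thin it looks. Scale up the volume if you need extra cells.

**Washing.** Divide among six tubes and centrifuge for 10 minutes at 5,000 × g and 4°C. Wash each pellet with 40 mL of buffer and again with 15 mL, combining into two tubes for the final spin. Take the cells up in about 1.6 mL altogether, and add DMSO to 10% (w/v) even though you aren't freezing them.

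**Pulse.** Keep 590 µL of cells and at least 10 µg of DNA on ice for two minutes. Use a cuvette large enough for this, and set 2.0 kV, 25 µF and infinite resistance.

**Recovery.** Add 1 mL of warm anaerobic 2×YTG, move the mixture into 9 mL more, and incubate at 37°C for four hours or longer. Spin down at room temperature, resuspend in 0.5 mL and spread dilutions on selective clostridial growth medium.

**Comparison.** Labs don't all see the same benefit, so also put your intended preparation through the new unit with the same DNA. Divide each colony count by the micrograms used times the fraction plated. If both disappoint, look at methylation and oxygen exposure. Stay with your original plan unless the new one is clearly ahead, in which case confirm with another batch and adopt it.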